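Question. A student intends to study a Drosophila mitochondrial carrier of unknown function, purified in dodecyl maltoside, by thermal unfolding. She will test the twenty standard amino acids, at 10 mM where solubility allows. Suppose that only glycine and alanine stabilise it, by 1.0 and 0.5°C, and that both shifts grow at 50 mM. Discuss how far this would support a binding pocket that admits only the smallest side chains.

Model answer. The argument infers a property of the receiver from a pattern among the things applied to it. Such a pattern may belong to the compounds themselves, in which case it would recur on receivers with quite different preferences. Experiments on one receiver leave both explanations standing. The student's apparent size rule might thus say nothing about her carrier's pocket, and accepting it would overstate the evidence for amino acid binding.

This alternative is a real one. Glycine and alanine can raise the melting temperatures of detergent-purified mitochondrial carriers by roughly 0.5 to 1°C at just 10 mM, without being their substrates. The mechanism has not been established. Replication would confirm only that the shifts exist, and nonspecific effects can also increase with concentration. Neither the likeness of the two hits nor the failure of eighteen others demonstrates recognition.

She should claim no size preference yet. She should repeat both concentrations on several carriers with unrelated substrates, for instance those for phosphate, dicarboxylates and ADP/ATP, keeping buffer, detergent and lipid alike. Each shift is calculated from that carrier's own baseline, with errors from separate preparations. Comparable shifts would indicate probable nonspecific stabilisation and call for a broader library. A shift confined to her carrier would support binding, and transport would then need its own assay.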